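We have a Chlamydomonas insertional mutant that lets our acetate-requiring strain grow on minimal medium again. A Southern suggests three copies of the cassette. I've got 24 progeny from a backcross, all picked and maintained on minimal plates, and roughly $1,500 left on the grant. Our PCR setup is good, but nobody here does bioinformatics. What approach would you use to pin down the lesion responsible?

I'd recover the cassette flanks by TAIL-PCR or RESDA-PCR, Sanger sequence them, and locate them with Phytozome's web BLAST, for a few hundred dollars. Work from both ends, since cassettes are often truncated, and add 5% DMSO for the GC-rich DNA.

Then score each junction in your progeny. Assuming you backcrossed to the acetate-requiring strain, minimal medium selected for the suppressor, so the causal insertion should be in all 24 and unlinked ones in about half. If you crossed to wild type, count only progeny carrying the original mutation.

If flanks won't amplify or none cosegregates (untagged lesions are common), outsource sequencing and analysis of the pooled progeny and parent.

Check for deletions beside the winning insertion, then confirm by complementation, which should restore the acetate requirement. Keep those transformants on acetate.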